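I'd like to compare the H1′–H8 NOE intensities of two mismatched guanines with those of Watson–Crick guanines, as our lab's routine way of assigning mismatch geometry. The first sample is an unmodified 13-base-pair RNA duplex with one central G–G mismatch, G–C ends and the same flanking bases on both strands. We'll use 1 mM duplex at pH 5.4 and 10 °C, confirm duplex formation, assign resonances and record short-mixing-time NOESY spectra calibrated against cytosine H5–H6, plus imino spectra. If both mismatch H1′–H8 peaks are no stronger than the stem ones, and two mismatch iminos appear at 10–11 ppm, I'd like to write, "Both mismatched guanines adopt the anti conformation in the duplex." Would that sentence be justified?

Your test starts from a large contrast. The H1′–H8 distance is about 2.5 Å in a syn guanine and 3.7 Å in an anti one, giving roughly a tenfold NOE difference. Short mixing times limit spin diffusion, your duplex check addresses hairpins, and pH 5.4 is well above where guanine protonates.

The next question is whether each guanine holds one conformation. G–G mismatches readily pair with one base syn and the other anti. With the same flanking bases on both strands, neither guanine has much reason to be the syn partner, so they could swap between two nearly equally populated arrangements.

Would you notice? With fast exchange, each would be syn half the time, and both NOEs should still be around five times the stem value. With slow exchange, you should find extra resonances with strong syn peaks, provided you assign both sets. At intermediate rates, however, the H8 and H1′ lines broaden, and both cross-peaks can shrink or disappear into the noise. That is plausible for base flipping at 10 °C, and calibration against cytosine cannot correct losses specific to the mismatch. A pair that always contains one syn guanine could therefore meet your criterion of "no stronger than the stem."

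The iminos don't exclude this. Shifts of 10–11 ppm fit either unpaired or carbonyl-bonded guanine iminos, including those in a syn–anti pair, and they need not broaden as much as H8 does.

So those observations alone would not justify the sentence. Compare the mismatch H8 and H1′ linewidths and integrated signals with the stem's, and repeat the NOESY at a warmer temperature, well below melting, to shift any exchange. Write "both anti" only if the resonances are sharp and fully accounted for, and the NOE volumes remain stem-like at both temperatures. If they are broad or missing, leave the geometry unassigned.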